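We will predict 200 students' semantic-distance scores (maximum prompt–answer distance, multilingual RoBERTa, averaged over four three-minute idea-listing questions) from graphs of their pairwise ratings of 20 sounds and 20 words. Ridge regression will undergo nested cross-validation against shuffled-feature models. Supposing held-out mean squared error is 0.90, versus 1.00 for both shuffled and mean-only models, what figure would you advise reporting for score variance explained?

Your final number comes from ideas being typed, embedded, converted to distances from the prompt, reduced to a maximum per question and averaged over four questions. The regression then predicts that score from separately collected ratings. Held-out variance explained is one minus the ratio of model error to mean-only error, so here it is 1 − 0.90/1.00, or 0.10. The shuffled model matching the mean-only model is what you would expect when ridge shrinks uninformative features towards zero.

At the embedding step, usefulness and some kinds of originality get left behind, while an irrelevant answer can become a large distance. That could matter considerably for a claim about creativity. It cannot change the fraction of this particular score that you predict, however, because both errors are measured against the same target. The predictors also come from students' ratings, so RoBERTa doesn't enter both sides of the regression.

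Taking the maximum discards the other answers and gives students who list more ideas more chances of a distant one. Some of the predictable variation may therefore reflect fluency. Again, this bears on why the prediction works, while that variation remains part of the score you asked about.

At the fitting step, tuning on test participants could inflate a gain of this size. Your nested cross-validation addresses that, with any scaling or feature selection kept inside the training folds. You don't need a further adjustment for the number of predictors, since the held-out error already includes the cost of overfitting.

I would report about 10% of the variance in semantic-distance scores explained out of sample, or cross-validated R² = 0.10, alongside the mean squared errors of 0.90 for your model and 1.00 for both baselines.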